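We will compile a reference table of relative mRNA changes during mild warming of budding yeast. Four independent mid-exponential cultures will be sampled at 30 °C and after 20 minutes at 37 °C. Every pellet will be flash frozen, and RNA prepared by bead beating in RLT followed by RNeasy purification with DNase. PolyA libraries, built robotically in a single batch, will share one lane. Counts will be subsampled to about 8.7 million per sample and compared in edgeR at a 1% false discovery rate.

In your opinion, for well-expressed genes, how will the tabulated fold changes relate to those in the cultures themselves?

The detail that stands out is the extraction. Yeast has a tough wall, and bead beating in RLT followed by a column need not recover every transcript equally. Messages associated with membranes, for example, could be partly lost with the debris, so abundances within a sample might differ from those obtained with hot phenol.

The table, however, compares each gene with itself. If a transcript is recovered at 60% efficiency at both temperatures, a fourfold induction still reads as fourfold. To distort the ratio, recovery of that transcript relative to the others would have to change substantially on warming. Twenty minutes at 37 °C gives little reason to expect that, since the cells are in the same growth phase and are broken mechanically in a strong denaturant. Stable preferences in polyA capture cancel in the same way, and one library batch on one lane leaves little room for technical differences between groups.

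The depth is also adequate. About 8.7 million counts across roughly 6,000 genes gives well-expressed genes hundreds to many thousands of counts each, so counting error is a few percent, and four cultures let edgeR estimate biological variation.

For well-expressed genes, the tabulated values should closely match the relative mRNA changes in the cultures, in both direction and size. Expect clear induction of genes such as HSP26, HSP104 and SSA4, and a fall in ribosomal protein transcripts. The design suits its purpose.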